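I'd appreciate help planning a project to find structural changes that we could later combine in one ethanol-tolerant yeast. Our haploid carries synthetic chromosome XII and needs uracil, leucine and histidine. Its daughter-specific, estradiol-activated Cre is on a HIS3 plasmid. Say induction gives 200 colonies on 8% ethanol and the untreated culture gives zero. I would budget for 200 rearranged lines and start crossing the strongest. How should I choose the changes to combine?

Colonies on such plates come both from cells whose loxPsym sites have recombined and from cells with no detectable rearrangement. In your strain on 8% ethanol, the second kind is common despite a blank control, and only around a quarter of survivors show PCR changes. Mother cells or Cre mutants escaping recombination are possible sources, though the dependence on induction is unexplained. Budgeting for 200 rearranged lines would waste many crosses.

First, retest about 20 random survivors on ethanol beside the parent and compare PCR products across loxPsym sites. Strengthen selection if tolerance fades. If almost all are tolerant and changed, proceed with confirmed clones. Otherwise, sequence several random PCR negatives, and improve the panel if they contain rearrangements.

Base your budget on p + (1 − p)q, with p the PCR-positive fraction and q the rearranged fraction of sequenced negatives. Include counts and uncertainty.

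If the negatives are clean, enrich with a reporter. At HO, insert URA3 and LEU2 facing each other, both lacking start codons, between oppositely oriented wild-type loxP sites. Have one upstream promoter and start codon drive URA3, so that Cre inversion switches expression to LEU2. Induce with 1 µM estradiol, trying 8 hours first, then select for three days on leucine-free medium containing 8% ethanol.

Finally, genotype the keepers, map tolerance by backcrossing, and recreate each linked change in the parent. Try combining only those that confer tolerance there.

The scientist replies, "How much can I trust the reporter, and what if it leaves me with almost nothing?"

The expert answers, "Expect few colonies, most or all of them rearranged in this strain. The switch proves only that Cre acted, so you still need the genotypes and the reconstruction. If you get too few useful clones, return to the ethanol-only survivors, genotype every candidate, and cross the confirmed ones."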